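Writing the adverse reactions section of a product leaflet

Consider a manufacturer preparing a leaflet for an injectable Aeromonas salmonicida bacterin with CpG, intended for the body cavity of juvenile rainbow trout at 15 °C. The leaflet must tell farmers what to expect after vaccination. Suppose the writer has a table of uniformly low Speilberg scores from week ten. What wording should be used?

These scores support only the statement that adhesions were absent or slight at ten weeks, because adhesions are what the scale mainly grades. Around week three, most trout given this bacterin with CpG have fluid-distended abdomens, and plain bacterin commonly causes pigment spots, yet both score low. The distension disappears by week ten, so a leaflet based on this table could leave farmers unprepared for swollen fish. Obtain separate pigment and fluid records at three and ten weeks, with buffer-injected and uninjected controls, and draft the section from those alongside the scores.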